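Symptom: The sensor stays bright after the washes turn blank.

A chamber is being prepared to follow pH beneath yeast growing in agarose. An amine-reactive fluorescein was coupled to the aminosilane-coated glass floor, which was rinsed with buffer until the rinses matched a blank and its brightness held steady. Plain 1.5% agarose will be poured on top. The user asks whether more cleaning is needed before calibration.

The dye was coupled to nonporous glass and rinsed before any agarose was present. Blank washes mislead when agarose itself is labeled, because the gel can retain unreacted dye for weeks. That situation calls for dissolution in DMSO, acetone precipitation, an overnight acetone soak and a photobleaching check.

Here, no gel was exposed to the labeling solution, and the buffer reached the coated surface directly. Steady brightness with blank rinses is the normal endpoint. Pour the agarose, calibrate the chamber with buffers of known pH and begin the experiment.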